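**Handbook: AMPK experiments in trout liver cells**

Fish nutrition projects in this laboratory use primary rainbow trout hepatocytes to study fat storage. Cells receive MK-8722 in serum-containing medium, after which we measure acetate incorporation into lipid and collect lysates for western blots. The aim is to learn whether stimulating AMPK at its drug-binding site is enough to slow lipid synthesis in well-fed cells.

1. Run a series from 0.1 to 10 µM at the assay's own temperature, serum content and duration. A single generous dose is unreliable because it can impair mitochondria and raise AMP, leaving supposedly well-fed cells short of energy.
2. Include matched DMSO and phenformin wells. They show what resting and energy-stressed cells look like.
3. Probe phospho-ACC, phospho-raptor and the AMPK site equivalent to Thr172, using antibodies that recognise the trout proteins. The substrates reveal activation even when Thr172 does not move.
4. Adopt the smallest dose that gives strong substrate bands with Thr172 near its resting level. This choice matters most, because further drug can add stress while adding little substrate phosphorylation.
5. Measure oxygen consumption if the Thr172 band strengthens. The drug can also shield this site from phosphatases, so the band is only a warning. Good viability does not show that respiration is intact.
6. Treat 1 µM as a rough guide, since it comes from brief treatment of mammalian cells. Never multiply it by ten for presumed serum binding; let the series reveal any shift.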